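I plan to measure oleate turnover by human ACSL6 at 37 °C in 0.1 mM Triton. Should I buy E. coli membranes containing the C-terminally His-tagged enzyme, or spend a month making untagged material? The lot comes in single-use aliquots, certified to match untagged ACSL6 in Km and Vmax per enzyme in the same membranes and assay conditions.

Best answer: Buy them. You would be letting a tagged protein speak for the native one, which misleads when the addition obstructs something. A tag fused straight onto a light-driven ion pump, for example, can silence it. With ACSL6, a short C-terminal tag can cut activity about tenfold relative to an N-terminal tag, probably by hampering closure of the catalytic site. Findings vary between labs, so the usual advice is to keep that end native and check against untagged enzyme.

Your certificate supplies exactly that comparison, per enzyme and under your conditions. Thaw an aliquot, subtract the empty-vector background, keep oleate conversion below 20%, and fit your curves as usual.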